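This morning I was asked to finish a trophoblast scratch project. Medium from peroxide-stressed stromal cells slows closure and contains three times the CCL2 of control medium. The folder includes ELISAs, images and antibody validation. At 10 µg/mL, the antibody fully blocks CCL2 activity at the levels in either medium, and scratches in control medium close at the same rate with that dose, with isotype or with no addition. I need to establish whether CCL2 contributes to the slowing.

Would a saturating dose mislead me? It can when cells depend on the baseline chemokine, because removing everything then slows migration and conceals a rescue. Here, though, full blockade leaves control closure unchanged, so these cells do not need baseline CCL2 to close a scratch.

I will go ahead with the single 10 µg/mL dose and matched isotype in both media, using independent batches. Improved closure over isotype in the stressed-cell medium would implicate CCL2. If there is no improvement, I will conclude that blocking CCL2 alone is insufficient.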